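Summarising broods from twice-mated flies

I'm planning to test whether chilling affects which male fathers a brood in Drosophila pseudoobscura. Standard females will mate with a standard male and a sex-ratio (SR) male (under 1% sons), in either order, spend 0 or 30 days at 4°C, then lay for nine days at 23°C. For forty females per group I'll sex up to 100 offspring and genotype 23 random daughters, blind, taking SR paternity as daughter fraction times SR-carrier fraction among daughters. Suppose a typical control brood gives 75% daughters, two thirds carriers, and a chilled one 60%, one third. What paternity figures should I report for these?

Report 50% SR paternity for the control brood (0.75 × 2/3) and 20% for the chilled brood (0.60 × 1/3), a drop of 30 percentage points. The standard male's shares are 50% and 80%.

Could the multiplication itself manufacture that difference? It can't, because the mothers are standard, so every carrier daughter is the SR male's, and he sires almost nothing else. The product is simply the fraction of the brood that are carrier daughters. Ignoring his rare sons loses under 1% of his share, and genotyping 23 random daughters adds scatter without favouring either treatment.

The figures also agree with the sex ratios. If the standard male sires equal numbers of each sex, 50% SR paternity predicts 75% daughters and 20% predicts 60%, exactly as you have.

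For the full experiment, calculate the product for each female, then report group means with confidence intervals, comparing chilled and control females within each mating order.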